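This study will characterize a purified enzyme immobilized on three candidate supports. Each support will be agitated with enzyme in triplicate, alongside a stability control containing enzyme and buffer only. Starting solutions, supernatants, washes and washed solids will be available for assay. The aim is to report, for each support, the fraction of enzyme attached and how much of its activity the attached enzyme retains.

Activity can leave solution through inactivation as well as binding, because agitation with a support can damage dissolved enzyme even when the support-free control is stable. Ignoring this can roughly double yield and halve effectiveness, although the size must be established for each system.

Both endpoints will therefore rest on protein. After excluding precipitation, we will define bound protein as protein offered minus protein in supernatant and washes. Yield will be bound protein divided by offered protein. Effectiveness will be activity on the support divided by the product of bound protein and initial specific activity. Activity depletion will be labeled apparent.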